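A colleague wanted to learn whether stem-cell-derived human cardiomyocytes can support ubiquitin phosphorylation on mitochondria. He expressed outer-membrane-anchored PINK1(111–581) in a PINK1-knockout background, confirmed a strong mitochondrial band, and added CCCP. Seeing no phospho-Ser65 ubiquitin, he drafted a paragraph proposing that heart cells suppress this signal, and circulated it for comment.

The conclusion does not follow, because this construct could give the same blank in fully competent cells. Anchored PINK1 can build up without detectably phosphorylating ubiquitin or Parkin, whether or not mitochondria are depolarized. The likely explanation is that it misses the TOM import complex, where PINK1 normally activates. Reports that such fusions recruit Parkin might reflect high expression or feedback amplification, and they do not predict this blot.

The most important repair is to add constructs that enter through TOM. He should use wild type and an HSP60 presequence fused to the same 111–581 fragment, which separates the effect of targeting from that of truncation.

Next, he should verify that both fusions retain everything from Ile111 onward. Residues 111–135 form a predicted helix that packs against the C-terminal extension, and even slight trimming can abolish activation while sparing expression.

He should then express all three, plus kinase-inactive D384A, at controlled levels in the knockout cardiomyocytes. Each needs vehicle and 10 µM CCCP, starting at three hours. OPA1 cleavage will confirm depolarization, and basal PINK1 cleavage will indicate import.

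Finally, he should quantify mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin individually, normalizing to a mitochondrial loading control and then to depolarized wild type. If wild type and the HSP60 fusion respond while the anchored protein stays abundant, uncleaved and silent, targeting explains his blank. Suppression by the cells becomes worth pursuing only if wild type also fails despite confirmed depolarization and working detection.

This expectation rests on one anchor in one cell background, and other groups' findings are mixed, so he needs to test it in cardiomyocytes. Weak activity remains possible. Any signal from the anchored protein calls for an expression titration comparing phosphorylation with Parkin recruitment.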